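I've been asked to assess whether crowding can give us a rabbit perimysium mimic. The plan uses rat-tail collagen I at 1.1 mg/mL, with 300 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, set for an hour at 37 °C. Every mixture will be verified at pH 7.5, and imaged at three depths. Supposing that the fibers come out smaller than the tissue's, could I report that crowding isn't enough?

Faulty neutralization would be the usual suspect, but the pH checks cover that.

What bothers me is letting one additive represent a whole method. A dissolved polymer both excludes other molecules and changes how easily they travel, and the balance shifts with chain length. A weak result might belong only to the chain I picked.

Here, "100%" makes it sound as though I'd have pushed crowding to its limit, yet 300 kDa PEG gives only intermediate fibers. I'd be abandoning a method that works, probably for gelation at 4 °C, which does less.

The direction to go is smaller, which I couldn't have safely guessed. At this occupancy, 8 kDa gives long, thick, perimysium-like bundles. Fibers shrink as the PEG grows, possibly because viscosity hampers assembly, though uncrowded ones remain finest. I'll add 8 kDa gels bracketing 200 mg/mL final, made from equal volumes of double-strength PEG and 2.25 mg/mL collagen. They'll get the same warm hour and two PBS washes, and I'll run gels and tissue through identical ridge detection before reporting anything.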